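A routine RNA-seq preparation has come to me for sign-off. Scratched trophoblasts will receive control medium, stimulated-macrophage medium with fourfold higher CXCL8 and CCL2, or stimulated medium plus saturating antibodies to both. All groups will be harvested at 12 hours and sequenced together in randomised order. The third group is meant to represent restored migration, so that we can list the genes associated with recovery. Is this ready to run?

Batch effects are the standard fear, but harvesting and sequencing everything together in random order deals with that. My difficulty is that the plan treats "fully blocked" as meaning "back to normal". For a signal that cells use at its everyday concentration, those are different states. Shutting it off can impair the very function that its overabundance impaired.

The third group could thus consist of slow cells that are short of chemokine. I would label their deprivation response as recovery and pay to sequence it. If I noticed the open scratches, I might instead decide, just as wrongly, that the chemokines had nothing to do with the slowing.

Trophoblast migration appears to depend on baseline CXCL8 and CCL2 while suffering from an excess. The support for that is slim, but a pilot is cheap, so the plan isn't ready until I have a dose that removes the excess and spares the rest.

I'll titrate in the scratch assay, with each antibody separately and the two combined, at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusting the range if the chemokine load demands it. Stimulated and control medium both get the whole series, plus IgG-matched isotype. A dose qualifies if closure approaches that of control medium with isotype and the same dose doesn't slow the control. I'll confirm the lowest such dose and its neighbours on independent batches, including the one reserved for sequencing, before collecting RNA.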